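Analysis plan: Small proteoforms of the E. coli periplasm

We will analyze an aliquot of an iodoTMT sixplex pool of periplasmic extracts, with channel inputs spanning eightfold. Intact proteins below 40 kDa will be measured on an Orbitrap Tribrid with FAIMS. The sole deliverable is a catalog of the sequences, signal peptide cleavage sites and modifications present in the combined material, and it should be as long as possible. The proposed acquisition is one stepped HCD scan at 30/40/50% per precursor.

A labeled proteoform can be identified from its mass and backbone fragments even when its reporters are missing. In pools like this, stepped HCD leaves about three quarters of cysteine-containing identifications without all six reporters. Projects that need ratios therefore pair 25% CID with 80% HCD, doubling the number quantified while losing about 30% of identifications.

Our catalog uses no ratios, so that exchange would only shorten it. We will acquire the single stepped scan as proposed and include every confident identification, regardless of its reporters.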